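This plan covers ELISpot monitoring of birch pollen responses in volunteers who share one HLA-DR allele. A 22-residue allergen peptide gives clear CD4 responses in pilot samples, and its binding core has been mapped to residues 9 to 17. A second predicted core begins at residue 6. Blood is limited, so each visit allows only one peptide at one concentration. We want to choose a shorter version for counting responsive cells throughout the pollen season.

The monitoring peptide will start at residue 5, four positions before the core, retaining the native sequence and the parent's C-terminus. Starting at residue 7 would preserve the usual backbone contacts and remove the second core's first anchor. However, the two residues lost can contribute severalfold to potency, and glycines only partly replace them. At a fixed dose, that loss could look like fewer responsive cells. Because this default rests mainly on one mouse epitope, we will first titrate both versions against the parent, accepting the shorter only if EC50 and maximum hold across repeats.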